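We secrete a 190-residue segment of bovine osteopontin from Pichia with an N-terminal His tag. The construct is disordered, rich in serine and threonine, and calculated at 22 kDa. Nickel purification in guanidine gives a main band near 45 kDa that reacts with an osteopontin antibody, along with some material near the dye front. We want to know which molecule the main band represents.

Sequence every major band by Edman degradation, including the highest, and allow for mixed starts. The reason follows from how a band comes about.

During secretion, serines and threonines can acquire mannose chains, while host proteases cut exposed stretches. As rough bookkeeping:

Apparent mass ≈ intact polypeptide mass − mass cut away + apparent gain from glycans and disorder.

The gain can exceed the loss, so a fragment can run well above the whole protein's calculated mass. One gel measurement cannot fix both unknowns. Antibody binding requires only a surviving epitope. Nickel capture does not establish an end either, because tagless fragments can copurify even in guanidine. Native histidine clusters are the probable cause, although mutating them would be needed to test this.

A measured start supplies the missing constraint. For a construct of N residues and a band starting at residue s:

Polypeptide mass ≤ roughly (N − s + 1) × 110 Da.

This is an upper bound because the other end may also be cut. The remaining unknowns dictate four more steps.

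1. To locate possible cuts, mark exposed lysines and arginines, where yapsins can cleave. Look for cuts separating the tag from glycosylated regions and histidine clusters.
2. To track the ends, compare anti-tag and anti-target blots, ideally also with a C-terminally tagged construct. Inspect stained gels for small pieces that escape blotting. Mass spectrometry with a nonspecific cleavage search confirms identity but can miss glycopeptides.
3. To explain the gain, use periodic acid–Schiff staining and broad-specificity α-mannosidase with an enzyme-only lane. PNGase F leaves O-glycans attached. Digestion can be incomplete or proteolytic, so it cannot establish length.
4. To time the cutting, repurify with protease inhibitors. An unchanged pattern points to cleavage before purification.

The assignment must explain the start, both blots, resin binding and the small pieces. Until both ends are demonstrated, report an immunoreactive 45 kDa band that may be truncated.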